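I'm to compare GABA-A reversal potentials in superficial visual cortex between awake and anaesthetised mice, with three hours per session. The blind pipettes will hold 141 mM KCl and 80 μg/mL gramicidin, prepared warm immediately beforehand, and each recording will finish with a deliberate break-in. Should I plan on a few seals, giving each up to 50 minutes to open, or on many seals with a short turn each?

Unnoticed rupture is the standard fear, but with so much chloride in the pipette it would shift the reversal potential toward 0 mV, and the final break-in tests for that.

The choice is really about dividing a fixed amount of time between persisting and starting again. Persistence pays when a fair share of slow attempts eventually succeed. Where nearly all the successes appear early, it merely makes the failures longer.

Fifty minutes sounds reasonable to me because that is the sort of time slices need. In superficial cortex in vivo, with warm, fresh gramicidin at this concentration, usable patches perforate within about 10 minutes. Patches still above 100 MΩ series resistance then reportedly never become usable. The patient option would therefore waste 40 minutes on every dud, and three duds would use two and a half hours. I could come away thinking that the comparison was impractical when I had hardly tried any cells.

I'll take the many short turns. The clock starts at gigaseal, and every 30–60 seconds I'll estimate resistance in MΩ as 10 divided by the peak current in nA during a −10 mV step. The deadline is one laboratory's working rule, and the speed is unexplained, so I'll plot my early attempts. Widespread failure will mean remaking the solution, while successes bunched near the deadline will mean following a few slow patches further. Otherwise I record once resistance is steady below 100 MΩ, and move on at 10 minutes if it hasn't got there.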